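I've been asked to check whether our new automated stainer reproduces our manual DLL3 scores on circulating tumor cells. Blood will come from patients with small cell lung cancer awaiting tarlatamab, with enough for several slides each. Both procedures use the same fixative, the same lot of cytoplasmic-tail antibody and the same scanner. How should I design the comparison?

Everything here is seen through one recognition site, and any form of the protein without that site will be invisible. For DLL3, altered tail splicing can apparently leave plentiful cells unstained even though the tumor responds to tarlatamab. If I were judging whether the drug had a target, I would need extracellular staining and the transcript.

Could that distort this job? It would have to affect one procedure differently from the other. But a patient's slides will share the same splice forms and meet the same antibody. A missing epitope will be missing on both sides, and I'm asking only whether the sides agree.

I'll do an ordinary paired comparison with the tail antibody: split samples spanning low to high scores, read them blind, and plot each pair's difference against its mean.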